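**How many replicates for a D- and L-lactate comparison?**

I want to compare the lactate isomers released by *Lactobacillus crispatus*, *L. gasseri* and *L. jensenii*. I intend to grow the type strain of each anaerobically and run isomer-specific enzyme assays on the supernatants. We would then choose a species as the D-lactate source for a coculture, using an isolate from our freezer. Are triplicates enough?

You could end up ranking three strains, calling it a ranking of species, and then thawing an isolate that behaves differently. Replication would not reveal that. In *Gardnerella vaginalis*, the type strain ATCC 14018 releases no detectable formate in anaerobic broth even though UPII 315-A does. Whether your lactobacilli differ like that for lactate is something to measure.

Add the actual freezer stocks to the experiment, along with a verified D-lactate producer. Triplicates are fine. Grow them anaerobically in your coculture medium, starting with 48 h at 37°C, and record OD600. Assay both isomers against their standards and subtract uninoculated medium, which can contain lactate itself. Believe a negative only when that stock and the control both grew well and the control made D-lactate. If your preferred isolate fails, try the control strain in its place.

Report the values under strain names, since a species ranking would need several independent isolates of each. For the coculture, take the stock that supplies the D-lactate you need, and let type status settle only a tie.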